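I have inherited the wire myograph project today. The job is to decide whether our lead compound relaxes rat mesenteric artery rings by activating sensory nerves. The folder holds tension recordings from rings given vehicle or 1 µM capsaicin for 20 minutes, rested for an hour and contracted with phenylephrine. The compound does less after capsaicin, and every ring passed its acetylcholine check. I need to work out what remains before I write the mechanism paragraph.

A quick write-up would credit nerves with relaxation that may have depended on endothelial nitric oxide (NO). Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and can leave almost no stimulated NO after an hour. My rings could still pass with acetylcholine, because prostanoids substitute and hyperpolarization continues. I cannot count on a longer rest, since NO synthase expression falls by three hours. This rests on one laboratory's male rat mesenteries, so I will check it in rings, with time-matched vehicle controls throughout.

1. Above all, I need to see NO relaxation alone. I will add 10 µM indomethacin for 15 minutes and keep it present, contract with 70 mM KCl replacing equimolar sodium, and apply 100 nM acetylcholine for one minute. Potassium alone would leave the prostanoids working. I will test before capsaicin and at the compound's dosing time, using companion rings because potassium stimulates nerves.

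2. I will apply the NO donor SNAP at 300 nM for two minutes. If it works while acetylcholine weakens, the deficit is endothelial. I will report that as a treatment effect and keep those rings.

3. I will test the compound on phenylephrine tone with and without 100 µM nitro-L-arginine, given for at least 45 minutes. Indomethacin stays in, since blockade beyond an hour also recruits prostanoids.

4. With both inhibitors and matched tone, I will calculate percentage relaxation after vehicle minus that after capsaicin. A remainder supports nerves. If none remains, NO loss could explain the original recordings, although nerves and NO might act in series.

5. I will corroborate without capsaicin, using 300 nM CGRP(8–37), or rings taken seven days after applying 10% phenol to the superior mesenteric artery. Phenol needs sham controls and also injures sympathetic fibres. I must confirm that capsaicin dilation disappears while CGRP dilation remains.

I could also protect NO with CGRP(8–37) from 15 minutes before and throughout capsaicin, then verify desensitization and antagonist washout. For now, I will write "capsaicin-sensitive" and name both candidate mediators.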